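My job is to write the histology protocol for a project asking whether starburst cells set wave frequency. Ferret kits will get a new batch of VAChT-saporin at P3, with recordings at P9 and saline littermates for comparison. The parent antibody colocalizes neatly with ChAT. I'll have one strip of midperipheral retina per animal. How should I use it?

The project needs to know what was killed, and so far we only know what gets stained. Those can diverge, since killing requires entry into a living cell and depends on how vulnerable it is. If I let the staining tell me where to look, I can hardly find an exception.

One exception is known in ferret kits: horizontal cell loss can equal starburst loss, with most ganglion cells still present and nothing visibly wrong with the photoreceptors. Its cause hasn't been identified, and it comes from a single regimen, so for our batch it's a suspicion. Overlooking it would make our frequency claim sound much more specific than it is.

I'll fix the strips at P9 and cut them vertically to see every layer. ChAT will measure the intended lesion, calretinin will show both horizontal cell types, Brn3a will cover ganglion cells, and DAPI will give thickness. I'll sort cells by position and morphology, never pooling everything calretinin-positive. From per-animal counts per millimeter, I'll calculate 1 − (treated density / control density) for each class. Spare sections go to calbindin if horizontal cells seem scarce. The protocol will specify that any substantial second loss limits our conclusion to an effect of the treatment.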